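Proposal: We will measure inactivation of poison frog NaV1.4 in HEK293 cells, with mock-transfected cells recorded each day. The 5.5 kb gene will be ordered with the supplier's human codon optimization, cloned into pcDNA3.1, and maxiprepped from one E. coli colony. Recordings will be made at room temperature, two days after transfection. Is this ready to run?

Review: Endogenous currents are the usual objection, but your daily mock recordings cover them.

My concern is that a long sequence designed for one host must first be copied by another. Software aiming at expression can leave in features that the copying host tolerates badly, and cells that discard them probably outgrow the rest. Here the design serves human cells while E. coli does the copying, so your maxiprep may contain deleted plasmids, and you could mistake a broken gene for a silent channel.

Poison frog NaV1.4 can rearrange even after standard optimization. What stabilizes it, on evidence limited to two related genes, is resynthesis to differ as much as possible from the native DNA. Please change the order. Choose the most different synonymous codon at each position, remove new repeats and promoter-like motifs, confirm the translation, and have the supplier's optimizer switched off. Then digest and fully sequence every preparation that you intend to transfect.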